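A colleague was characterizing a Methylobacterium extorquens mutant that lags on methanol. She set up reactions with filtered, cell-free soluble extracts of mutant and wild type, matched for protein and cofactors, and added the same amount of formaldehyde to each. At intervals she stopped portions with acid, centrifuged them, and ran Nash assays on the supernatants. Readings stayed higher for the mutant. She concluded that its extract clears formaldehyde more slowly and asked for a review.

The reactions contain cell-free extract, so no cell envelope separates the sampled liquid from the enzymes. Supernatant readings become misleading with intact cells, which may release extra formaldehyde either because they are overloaded or because they lose metabolites too readily. That situation calls for pellet measurements and viability counts. Here there is only one pool, and the spin merely removes precipitated protein. Her supernatant assay is the right measurement, and she can complete the work in the usual way.

1. Prepare extracts from at least three independent cultures per strain, keeping protein, cofactors, buffer and temperature matched.
2. Include a reaction without extract and one with boiled extract to measure nonenzymatic loss. Use extract without added formaldehyde as a background control.
3. Start the reactions with formaldehyde and withdraw equal portions immediately and at several early times.
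4. Stop each portion with the same amount of acid, centrifuge, and bring the supernatant to about pH 6.
5. Mix with an equal volume of Nash reagent, containing 2 M ammonium acetate, 50 mM acetic acid and 20 mM acetylacetone. Heat in closed tubes at 60 °C for ten minutes, cool, and read at 412 nm.
6. Convert absorbance to concentration using fresh standards taken through the same treatment. Dilute any sample above the linear range.
7. Fit the initial linear decline and subtract the nonenzymatic rate. Multiply by reaction volume and divide by protein mass to obtain specific activity.
8. Confirm that halving the extract roughly halves the rate, then compare strains using the independent extracts as replicates.

If the difference holds across preparations, her conclusion stands as written. The mutant extract clears formaldehyde more slowly under these conditions, and she can report the specific activities with their uncertainty.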